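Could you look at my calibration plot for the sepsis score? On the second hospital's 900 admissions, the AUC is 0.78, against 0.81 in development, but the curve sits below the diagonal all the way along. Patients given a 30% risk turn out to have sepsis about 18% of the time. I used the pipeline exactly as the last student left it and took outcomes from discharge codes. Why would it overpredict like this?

I'd suspect the discharge codes first. I can't see the plot, but a similar AUC with overprediction throughout suggests that the score still ranks patients well and the recorded event rate is lower than it expects. These are the causes I'd consider, in order:

- The codes are missing cases. They often capture far fewer patients than chart review or Sepsis-3 criteria, and catching just 60% would turn a true 30% into your 18%. The fix is to use the development outcome definition at both sites.
- Sepsis really is less common at the second hospital, or your inclusion criteria are broader, such as all admissions versus suspected infection. Match the criteria, then recalibrate if the gap remains.
- The inherited pipeline inflates risks. Class weighting, oversampling or case-control sampling will do this while barely affecting AUC. Refit without the rebalancing, or correct for the sampling fractions.
- An input differs. Check units, missing value defaults and whether the score expects first or worst observations, then match the original extraction.

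Start by running the pipeline on held-out development patients at their natural prevalence. If it overpredicts there too, the problem is inherited. Next, if the development hospital has discharge codes, redraw its curve using those. A similar sag strongly implicates the labels.

For a direct answer, have a clinician review about 100 uncoded admissions and 30 coded ones, sampled across risk bands and blind to the score. If coding explains everything, roughly one in seven uncoded patients scored near 30% should prove to have had sepsis. Weight the results back by your sampling fractions.

If the labels and inputs hold up, refit the intercept with the original log odds as an offset. Your example suggests a shift of about minus 0.7. Check the calibration slope too, and report the original performance alongside the update. Don't recalibrate until you trust the outcomes, or you could teach the score to understate real sepsis risk.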